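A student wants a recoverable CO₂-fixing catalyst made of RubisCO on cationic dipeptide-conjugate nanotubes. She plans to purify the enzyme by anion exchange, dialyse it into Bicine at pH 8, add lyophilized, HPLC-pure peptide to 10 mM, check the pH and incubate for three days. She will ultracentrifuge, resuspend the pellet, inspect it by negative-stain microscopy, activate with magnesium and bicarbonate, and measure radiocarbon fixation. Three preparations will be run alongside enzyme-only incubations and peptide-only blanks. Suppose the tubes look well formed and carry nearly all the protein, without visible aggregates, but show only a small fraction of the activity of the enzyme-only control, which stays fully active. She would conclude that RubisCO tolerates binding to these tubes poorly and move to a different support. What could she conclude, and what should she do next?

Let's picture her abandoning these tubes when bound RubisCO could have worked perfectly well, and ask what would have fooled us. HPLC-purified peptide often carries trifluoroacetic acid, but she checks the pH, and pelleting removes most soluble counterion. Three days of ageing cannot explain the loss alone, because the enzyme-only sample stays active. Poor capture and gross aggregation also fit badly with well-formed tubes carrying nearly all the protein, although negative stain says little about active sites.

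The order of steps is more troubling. What does RubisCO meet before the tubes exist? Adding powder exposes it to as much as 10 mM free cationic amphiphile, which could inhibit it even if finished tubes are harmless. Co-assembly can work when an enzyme tolerates the monomer, and washed tubes largely avoid the exposure. Her controls never test that tolerance, so she can conclude only that this loading procedure gives low activity.

She should assemble 10 mM peptide alone for three days, pellet at about 400,000 g for an hour, and discard the monomer-containing supernatant. She should then resuspend in fresh Bicine, load about 0.5 mg RubisCO per mg of tubes overnight at 4 °C, pellet and assay. Restored activity would implicate co-assembly, and only continued low activity would justify another support.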